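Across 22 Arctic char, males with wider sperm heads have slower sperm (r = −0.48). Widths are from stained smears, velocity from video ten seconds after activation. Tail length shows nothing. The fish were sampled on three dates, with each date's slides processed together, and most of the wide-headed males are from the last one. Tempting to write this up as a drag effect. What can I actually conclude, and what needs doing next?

You can conclude that width and speed are associated in this sample, but not that drag is responsible. Width is confounded with date, and the correlation is imprecise (95% interval roughly −0.75 to −0.07).

The explanations I'd consider, likeliest first, are these:

- The last slides dried or stained differently, widening the heads, while that day's sperm were slower because of season, temperature, storage or activation timing.
- Males really changed through the season in both traits, without one causing the other.
- Width affects speed, although the flagellum accounts for much of the drag on such small-headed sperm.

First, plot velocity against width, coloured by date, and fit velocity on width plus date. A similar slope within dates supports a real association. If it vanishes, you can't separate width from date, though with so few males that doesn't prove there is no effect.

Next, check each date's stain and timings. Longer staining in Diff-Quik or plain eosin can swell Russian sturgeon sperm heads, even after fixation. That may not hold for char, so compare stained and unstained heads from the same milt when you can.

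Then remeasure coded slides in random order. If you have fixed milt left, process all males together, ideally as wet mounts under phase contrast. Restaining old smears won't undo drying artefacts or swelling.

Otherwise, sample afresh, mixing males across processing batches, including aliquots of one fixed reference sample in each, and holding activation temperature and timing constant. For now, report both the raw and date-adjusted results, with drag as an untested hypothesis.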